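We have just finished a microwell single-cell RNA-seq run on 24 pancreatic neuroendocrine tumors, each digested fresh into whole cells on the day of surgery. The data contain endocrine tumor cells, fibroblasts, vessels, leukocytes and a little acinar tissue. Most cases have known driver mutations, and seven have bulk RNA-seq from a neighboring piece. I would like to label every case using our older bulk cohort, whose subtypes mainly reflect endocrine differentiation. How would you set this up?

Most people would begin by totaling every cell from a patient, since the older cohort was whole tissue. However, digestion destroys some cell types and releases others readily, and neighboring pieces differ in composition. The total can therefore be quite unlike the bulk mixture, and surplus leukocytes or fibroblasts can move a case toward references rich in those cells. Base your calls on the neoplastic cells alone.

1. Spend most of your care identifying those cells, using markers together with inferred copy-number changes. Exclude stroma, immune cells, acinar cells and normal islets, which share endocrine markers with the tumor.

2. Total their raw counts per patient. Make a second, all-cell profile for comparison, and record the neoplastic fraction.

3. Quantile-normalize each set separately to the cohort's log-expression distribution.

4. Model each gene in the cohort by batch and driver genotype, giving no weight to samples that lack a genotype or are mostly normal tissue. Average observed minus expected expression across your genotyped cases, and subtract this offset from every profile in that set.

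5. Restrict to the cohort's clustering genes, imputing absent ones from the mean of about 15 bulk neighbors by cosine distance.

6. Center the genes to match the cohort, project into its fixed embedding, and take labels from nearby samples. Regard any cluster defined by normal pancreas as contamination.

7. Where the two profiles conflict, prefer the neoplastic call and inspect the abundant normal cells. Resample cases with few tumor cells, leaving unstable ones unassigned.

This approach has not worked equally well in every lab, so use your seven pairs to see which construction better recovers the bulk label. Check markers and centroid correlations too, remembering that genotype agreement is partly built in. Any subtype defined mainly by stromal or immune expression may be missed.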